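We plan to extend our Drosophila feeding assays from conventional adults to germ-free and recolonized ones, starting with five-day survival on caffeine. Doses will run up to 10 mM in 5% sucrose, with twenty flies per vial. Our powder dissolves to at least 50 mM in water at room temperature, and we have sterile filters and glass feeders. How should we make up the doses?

Moving an assay into animals without their microbes raises the question of what else they'll swallow, because cleaned-up organisms can be hurt by normally tolerable ingredients. With DMSO stocks, that matters: 2.5% can kill germ-free adults while sparing conventional ones, exaggerating a compound's toxicity. One would then start near 0.25% and test the vehicle in each microbial condition.

That problem requires an added solvent, and your caffeine dissolves in water at five times the top dose. An ordinary aqueous series will do, with no solvent pilot.

Dissolve caffeine at 10 mM in 5% sucrose, about 194 mg per 100 mL, and filter-sterilize it. Dilute with sterile 5% sucrose for the lower doses, and give each group plain sucrose as its zero.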